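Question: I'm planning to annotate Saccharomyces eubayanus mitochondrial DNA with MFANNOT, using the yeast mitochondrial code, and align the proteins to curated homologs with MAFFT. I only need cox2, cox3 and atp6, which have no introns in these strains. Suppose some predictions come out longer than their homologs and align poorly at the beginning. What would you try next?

Best answer: Most people would blame a missed splice junction, but your genes have no introns.

Look instead at how the boundaries get chosen. Telling a gene finder how to decode triplets can also widen its list of permitted starts, and the more starts it permits, the more often neighbouring DNA supplies a false one.

With table 3, MFANNOT counts AUA as an initiator, a role not established in yeast mitochondria. AUA abounds in the AT-rich sequence before each gene, so predictions acquire overhangs that could pass for real extensions. See whether yours begin at AUA, ahead of the conserved methionine. Look at the DNA, since the protein will show M either way.

The next thing to try is rerunning with `-g 4`, keeping only the coordinates. Extract those sequences and translate them yourself with table 3, because table 4 misreads CUN and AUA in Saccharomyces. Then realign. If this was the cause, the genes should now start at AUG and the overhangs should be gone.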